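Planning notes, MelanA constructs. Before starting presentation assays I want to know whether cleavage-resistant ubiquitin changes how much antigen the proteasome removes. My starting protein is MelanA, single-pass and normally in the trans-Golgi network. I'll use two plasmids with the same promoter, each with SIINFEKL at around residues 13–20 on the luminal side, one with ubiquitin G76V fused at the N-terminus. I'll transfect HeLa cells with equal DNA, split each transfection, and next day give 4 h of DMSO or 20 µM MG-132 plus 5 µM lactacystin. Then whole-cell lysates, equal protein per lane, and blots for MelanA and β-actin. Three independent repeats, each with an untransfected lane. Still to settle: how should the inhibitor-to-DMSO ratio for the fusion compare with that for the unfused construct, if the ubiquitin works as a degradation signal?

The epitope sits in MelanA's short luminal segment, a little ahead of the transmembrane helix, which begins at about residue 27. MelanA has no cleaved signal peptide and uses that helix for membrane insertion, so a nearby change could conceivably misplace the protein and expose it to proteasomal quality control.

How much could that matter here? SIINFEKL leaves the helix and the cytoplasmic sorting information intact, and its one glutamate and one lysine add no net charge, so a major targeting defect is unlikely. More importantly, both constructs carry it in the same position. Any instability it causes is already counted in the unfused baseline. To hide the effect of ubiquitin, it would have to make unfused MelanA so short-lived that a further degradation signal added almost nothing, which is a lot to expect from this small change. The comparison is sound as planned.

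If ubiquitin works as a degradation signal, the inhibitor-to-DMSO ratio should be clearly higher for the fusion. G76V resists removal by deubiquitinases, so the fusion should run roughly 8.5 kDa above unfused MelanA. Its band should be relatively weak in DMSO and build up with MG-132 plus lactacystin, possibly with a ladder of ubiquitinated forms above it. The unfused protein should change less.

As a rough illustration, with constant synthesis and complete inhibition, a protein with a one-hour proteasomal half-life would rise nearly fourfold in 4 h, whereas one with a ten-hour half-life would rise about 1.3-fold. Splitting each transfection cancels differences in DNA delivery within each ratio.

I'll normalise unsaturated MelanA signals to β-actin, use the untransfected lane to identify background bands, and compare the two ratios within each repeat. A consistently larger ratio for the fusion will mean that the proteasome removes a greater share of it, and I can move on to the presentation assays.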